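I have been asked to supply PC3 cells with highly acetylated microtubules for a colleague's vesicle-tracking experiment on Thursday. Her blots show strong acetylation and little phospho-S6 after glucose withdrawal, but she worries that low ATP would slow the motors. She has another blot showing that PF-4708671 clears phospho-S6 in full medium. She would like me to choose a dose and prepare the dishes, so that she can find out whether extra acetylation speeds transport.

The usual choice would be the dose that matches starvation's phospho-S6 loss, but that matches only kinase activity. Starved cells have S6K1 dephosphorylated at Thr389, while drug-treated cells have it hyperphosphorylated. If the dephosphorylated, cytoplasmic form sustains acetylation, as proposed, her "high" dishes will end up below vehicle. She could read her transport result backward.

The evidence is slim, so I'll check before Thursday. I'll run several doses for three hours and a time course at 10 µM, alongside vehicle and glucose withdrawal. I'll blot phospho-Thr389, phospho-S6, acetylated tubulin and their totals, then divide each acetylated-to-total tubulin ratio by its control's. I expect the drug to raise phospho-Thr389 while lowering phospho-S6 and acetylation. More drug should only deepen the fall.

For her high-acetylation dishes, I'll suggest an HDAC6 inhibitor and verify it by blot. I won't offer PF-4708671 as a clean low-acetylation control either, because it also changes S6K1 signaling and may have other targets.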